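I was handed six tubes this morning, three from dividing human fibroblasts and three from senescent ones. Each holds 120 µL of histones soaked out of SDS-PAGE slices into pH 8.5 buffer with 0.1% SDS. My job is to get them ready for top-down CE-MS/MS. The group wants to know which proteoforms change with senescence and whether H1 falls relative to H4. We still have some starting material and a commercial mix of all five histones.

My habit would be to strip the SDS by acetone precipitation, but in these eluates that could make H1 vanish, and H1 is half the question. I could also get ladders of +98 Da peaks that look like new proteoforms, probably because acetone condenses in base and the products attack protein. Keeping things cold and quick would not reliably stop it. Methanol/chloroform/water and gel filtration risk heavy losses of some histones too.

I will therefore use trichloroacetic acid (TCA). It denatures proteins, but mine are already denatured. Acetone will touch the sample only once it is an acidic pellet.

1. I need about 25% TCA, so I will add 120/3 = 40 µL of 100% (w/v) stock, drop by drop, and invert.
2. The tubes will sit on ice for 30 minutes. I will spin them for 10 minutes at 10,000 × g and 4 °C, then carefully draw off the liquid.
3. Each pellet gets two 500 µL washes of ice-cold acetone, each followed by 5 minutes at 16,000 × g and 4 °C.
4. I will let the pellets air-dry at room temperature for 20 minutes, dissolve each in 100 µL of LC-MS water, and dry them in the vacuum concentrator.
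5. With no acetone left, I can add 50 mM ammonium acetate, pH 9, in a volume suited to the protein amount.

This approach has little formal validation, so the commercial mix goes first, at a load matching my samples. Running input, eluate and final pellet side by side will tell me whether each band is lost during elution or cleanup. At around 20 µg, I should budget for losing up to about half overall. I also want its spectrum to show H1 and no +98 Da series beyond anything in the untouched mix.

Finally, TCA favors H1 over H4, which could hide a real decline. I will divide each family's amount by its fractional recovery before calculating that ratio.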